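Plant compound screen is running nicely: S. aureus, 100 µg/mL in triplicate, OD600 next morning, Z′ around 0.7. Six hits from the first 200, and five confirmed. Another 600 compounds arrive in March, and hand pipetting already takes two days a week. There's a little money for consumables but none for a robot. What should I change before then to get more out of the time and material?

Drop the triplicates and screen each compound once, then retest only the hits. A Z′ of 0.7 supports that comfortably. With 80 compounds and 16 controls per plate, all 600 fit on eight plates instead of 23, and your hit rate suggests only about 18 to follow up.

- Check first by reanalysing your existing data one replicate at a time. Set a cut-off that catches all five confirmed hits every time, perhaps 50% inhibition, since extra retests are cheap.
- Use some saved wells to run any flavonols in twofold steps from about 8 to 512 µg/mL at constant DMSO, advancing those that inhibit at any concentration. Some inhibit S. aureus only in a narrow window and allow growth above it, while others need more than 100 µg/mL. This varies between labs and strains, so check it on any flavonols among your earlier negatives.
- Ask for the compounds as 10 mg/mL DMSO stocks (flavonols at 51.2 mg/mL, if soluble) in 96-well plates with two columns empty and an electronic plate map. Handling individual tubes is often the slowest part.
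- Spend the money on reservoirs, racked tips and foil seals, and borrow a multichannel if you lack one.
- Transfer 2 µL of stock and add 198 µL of inoculated broth from one batch. If material is tight and your pipette is accurate enough, halve both.
- Read plates immediately as well as next morning, so that colour and precipitate are less likely to hide hits.
- Retest in triplicate from a fresh culture at the concentration that worked, then run MICs on those that confirm.

I'd skip 384-well plates, which are awkward by hand, and pooling, which muddles results at this concentration. Rehearse with one plate of old compounds, including your hits, before March.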